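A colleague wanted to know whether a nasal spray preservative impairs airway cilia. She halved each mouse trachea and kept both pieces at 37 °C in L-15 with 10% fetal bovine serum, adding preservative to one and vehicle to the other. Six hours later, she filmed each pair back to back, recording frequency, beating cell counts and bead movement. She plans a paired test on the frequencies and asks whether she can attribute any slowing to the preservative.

She can, and the paired test is appropriate.

Slowing after six hours deserves suspicion when tissue has been held in a bath that lacks what it needs. Plain saline eventually stops tracheal cilia, and salt solutions containing potassium but no fuel let them slow. Her pieces were in complete medium with serum, which supplies potassium and nutrients and sustains beating over this period. Starvation by the bath is not an explanation here, and switching to a minimal glucose and salt solution would gain her nothing.

Frequency does tend to rise over hours in her medium, which would matter if she were comparing against a reading taken at dissection. Her two halves share the same animal, temperature and time in the dish, so that rise is already accounted for.

She should average the fields within each half, subtract the vehicle value from the preservative value for each mouse, and run the paired t-test as planned. The report should give the mean difference and its confidence interval, alongside the cell counts and bead movement she has already collected.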